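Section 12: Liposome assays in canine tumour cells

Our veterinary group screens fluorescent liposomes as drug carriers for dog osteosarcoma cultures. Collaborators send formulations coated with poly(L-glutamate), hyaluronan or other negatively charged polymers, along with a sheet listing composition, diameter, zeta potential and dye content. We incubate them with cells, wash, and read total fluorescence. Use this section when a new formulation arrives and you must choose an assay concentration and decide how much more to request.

1. Identify the polymer and its attachment, because matching size and charge does not guarantee matching binding. For 100-residue poly(L-glutamate), assume that dense end-grafting gives a tenth of the association of bare anionic liposomes, probably because a hydrated brush obstructs contact. Assume a tenfold increase for adsorption over poly(L-arginine), and no gain for adsorption straight onto cationic liposomes.

2. Always request matching bare liposomes. Those estimates come from one ovarian cancer line and may fail in dog cells. Grafting can also help, as anchored hyaluronan can in CD44-rich liver cancer cells.

3. Look up the loading. Poly(L-glutamate) shields near 0.15 weight equivalents of polymer to lipid, and higher loading produces discs or micelles. Long charged chains can cover gaps of several nanometres between anchors. Sparse, short or ligand-tipped chains may behave differently.

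4. Forecast the reading as A + r(S − A), where A is autofluorescence, S is the total bare signal and r is association relative to bare. This shows whether equally bright particles will be detectable at the same dose.

5. For dense poly(L-glutamate) grafts, take r = 0.1 and request ten times the usual lipid plus pilot material, since the required dose scales roughly as 1/r below saturation. For other grafts, measure r first, as extra lipid may be unnecessary.

6. Run bare particles at the routine concentration and grafted particles at 1, 3, 10 and 20 times that level. Recovery at higher doses is an extrapolation until you see it.

7. Subtract autofluorescence and normalise to brightness and dose, so that neither masquerades as binding. Divide grafted by bare values in the linear range to obtain r. Report it as association, because both surface-bound and internalised particles contribute.

8. Interpolate the working concentration, checking viability and wash background because extra lipid can compromise both. If the curve flattens below a useful signal, change to bare or layered particles.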